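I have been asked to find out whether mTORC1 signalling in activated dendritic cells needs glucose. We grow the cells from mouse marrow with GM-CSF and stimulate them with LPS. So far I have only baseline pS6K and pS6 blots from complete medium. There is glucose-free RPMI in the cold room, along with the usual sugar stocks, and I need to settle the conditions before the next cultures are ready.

The usual move would be to swap glucose for galactose, but that could hide the response I am looking for. In galactose, these cells stop making the nitric oxide that normally blocks their respiration. Mitochondria then supply enough ATP to keep AMPK off, so mTORC1 stays on. I would see steady pS6K and wrongly conclude that glucose is dispensable.

My deciding comparison must therefore be less glucose with no replacement sugar. I will set it up this way.

1. I will give LPS for 8 hours in normal medium, because early activation needs glycolysis.
2. I will wash the cells and move them into 10, 5, 2, 1 or 0 mM glucose, using dialysed serum so that I do not add sugar back. If cells are scarce, I will compare 10 mM with one arm at 0–2 mM.
3. Alongside, I will run 10 mM galactose without glucose to restrict glycolysis while sparing energy supply. A well with both sugars should resemble glucose alone, and 20 nM rapamycin will define mTORC1 being off.
4. About 20 hours later, I will check viability and blot pACC, pS6K, pS6 and HIF1α together.
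5. In parallel wells, I will check that galactose lowers glycolysis, which is basal acidification minus the rate after 2-deoxyglucose. It should also raise ATP-linked respiration, which is basal oxygen consumption minus consumption after oligomycin.

I expect low glucose to raise pACC, my AMPK readout, and sharply reduce pS6K and pS6. Galactose should leave all three about unchanged. HIF1α should vanish in both, since it also needs glucose by another route, so it cannot stand in for mTORC1. I will verify its activity with Phd3 mRNA, because Hif1a mRNA does not follow the protein.

These expectations rest on qualitative blots from one culture system about a day after activation. I still have to find my own glucose threshold and check pACC in galactose.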